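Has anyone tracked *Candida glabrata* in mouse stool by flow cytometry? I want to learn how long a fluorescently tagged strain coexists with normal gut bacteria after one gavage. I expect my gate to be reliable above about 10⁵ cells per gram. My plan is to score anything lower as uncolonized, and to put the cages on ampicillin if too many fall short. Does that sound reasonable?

Your cutoff could reject a working model. Untreated mice on chow can carry this yeast for three weeks at around 10³ CFU/g in the cecum, a hundredth of your threshold. Ampicillin raises carriage, but disturbs the bacteria you want it to coexist with.

You can't assume persistence either. Experience varies among labs, and some find the yeast gone in days to two weeks. Your cytometer would read both outcomes as negative.

Check by culture in a few cages on plain water. Give 10⁸ viable cells, testing the wild-type parent and tagged strain in separate groups, and house saline controls apart. Spread weighed, undiluted stool homogenate on chromogenic Candida agar twice a week, then do the same with cecum on day 21. Plating 0.1 mL from 50 mg in 1 mL makes each colony worth 200 CFU/g. Plates that go blank and stay blank after a viable dose indicate real clearance.

Go ahead when most animals hold steady through day 21 and controls grow nothing, and use plates as your colonization readout.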